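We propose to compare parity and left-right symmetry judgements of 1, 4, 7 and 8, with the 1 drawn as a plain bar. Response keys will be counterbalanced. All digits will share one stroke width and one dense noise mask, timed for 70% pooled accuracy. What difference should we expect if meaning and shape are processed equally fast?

Hand preference is no concern, given the counterbalanced keys. However, your categories differ in an incidental property, and whatever also feeds a score can manufacture a difference. In Arabidopsis with a fungal infection, the least stunted families can look resistant while being the most colonised, probably because development speed affects both measures.

Your odd digits carry less ink and may vanish more often. Observers could then profit by answering "odd" to an apparently empty display. Symmetry separates 1 from 7, so parity would probably lead even at equal processing speeds, falsely suggesting that meaning comes first.

Common settings and pooled calibration cannot establish comparability. Please add a present/absent pilot, with 50% blanks, and estimate each digit's d′ for each observer at delays clear of floor and ceiling. Thicken poorly detected digits until detection is similar, retest, and use those same drawings in both tasks.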